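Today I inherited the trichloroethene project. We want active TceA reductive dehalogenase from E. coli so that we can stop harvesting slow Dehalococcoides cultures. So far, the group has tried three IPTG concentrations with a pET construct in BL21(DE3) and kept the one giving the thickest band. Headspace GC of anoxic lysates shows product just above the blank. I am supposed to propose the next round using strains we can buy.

A thick band and a tiny peak can coexist because gels count every chain, while turnover requires folded protein holding cobalamin and two iron-sulfur clusters. We have been optimizing the wrong quantity.

My main change will be trc expression in DH5α, where activity can be many times higher. Slower synthesis might help maturation, though the mechanism is unsettled. I'll also introduce btuCEDFB on high-copy pRSFDuet. It looks pointless without T7 polymerase, but omitting it could cost half my activity.

Aerated cultures in rich medium will get 1 µM hydroxocobalamin at OD600 0.4–0.6. At 0.8–1.0, I'll chill them, flush with nitrogen, and add iron, cysteine and 1 mM IPTG for a night at 15 °C. Everything afterward stays anoxic.

The evidence is too slim to guarantee this for TceA. I'll therefore put the same plasmids into BL21(DE3), run empty pRSFDuet controls, and compare product from equal cell amounts with titanium(III) citrate and methyl viologen. Then I'll purify from the winner and see how close it comes to one cobalt per enzyme.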